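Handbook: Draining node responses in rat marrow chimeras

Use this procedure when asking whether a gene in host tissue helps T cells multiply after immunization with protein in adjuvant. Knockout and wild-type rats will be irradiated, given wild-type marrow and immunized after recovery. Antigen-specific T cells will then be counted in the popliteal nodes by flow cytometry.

A hasty report would call any low count reduced proliferation, although counts also reflect recruitment. In mice with a viral infection, irradiated iNOS-deficient hosts given wild-type marrow fail to trap lymphocytes and have far fewer specific CD8 cells in day 4 nodes than control chimeras. Intact knockouts have about double the normal number. Whether this carries over to immunized rats is uncertain, so check as follows.

1. Leave some rats of every chimera type unimmunized, because each type needs its own baseline.
2. Irradiate hosts together and use the same marrow, so that their preparation matches.
3. Count total and specific cells in a fixed node set. Divide immunized by unimmunized totals within each type to measure swelling.
4. Compare the direction of the specific response with that in intact knockout versus wild-type rats, because even a chimera that swells can misrepresent the intact animal.
5. If knockout hosts swell clearly less, record the host contribution as unresolved. When swelling is comparable and the directions agree, report the counts as expansion.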